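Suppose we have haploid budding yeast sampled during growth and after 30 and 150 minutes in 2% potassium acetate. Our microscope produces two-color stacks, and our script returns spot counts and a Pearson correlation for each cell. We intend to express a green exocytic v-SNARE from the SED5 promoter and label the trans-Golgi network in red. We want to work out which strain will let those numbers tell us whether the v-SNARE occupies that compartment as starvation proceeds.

A fluorescent spot appears only where the tagged protein is concentrated above its surroundings. For either channel, we can write:

Expected visible spots = compartments present × probability that a compartment is detectably labeled.

A count near zero thus implies missing compartments only if that probability remains high.

In green, the probability depends on the paralog. For weakly expressed Snc1 in acetate it approaches zero, for unknown reasons, while Snc2 stays easy to detect. It follows that we should tag SNC2 at its own locus with one N-terminal GFP.

In red, the probability depends on membrane attachment. Starvation depletes Golgi PI4P and can dislodge peripheral proteins, whereas transmembrane proteins cannot simply fall off. We therefore choose Drs2-3xmCherry, or alternatively Tlg2.

Pearson correlation is the covariance of the channels divided by the product of their standard deviations. If either channel is diffuse, it says little about compartments, so we must score foci first. With both labels retained, a fall from about five spots to about two larger ones indicates remodeling.

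These premises rest on one strain background and medium, so we check them with a matching Snc1 strain and test Snc2 overlap with Drs2 directly.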